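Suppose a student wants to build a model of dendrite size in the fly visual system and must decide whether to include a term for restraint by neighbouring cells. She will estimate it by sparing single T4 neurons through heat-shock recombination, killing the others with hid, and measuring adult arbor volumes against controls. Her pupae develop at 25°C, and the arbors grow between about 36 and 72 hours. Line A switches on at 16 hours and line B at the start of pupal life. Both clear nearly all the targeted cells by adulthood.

**Question 1. Can she enter the survivors' volume into the model as the size reached with no neighbours?**

No. The relevant neighbourhood is the one present during growth. A driver timed like A leaves about half the dendritic GFP when growth ends. One timed like B leaves about a quarter at 48 hours and a seventh at the end. These are rough values from little data, but treating either as zero overstates removal. Spared dendrites overgrow with both kinds of driver, and more with the earlier one. Less restraint is a possible reason, though the known early driver also has weak, delayed expression in T5.

**Question 2. What should she measure before fitting anything?**

She should coexpress membrane GFP with hid and image ablated and control brains at matching stages during growth and in adults. Using the same region and depth, she calculates:

Fraction remaining = (mean GFP ÷ mean neuropil counterstain in ablated brains) ÷ (the same ratio in controls).

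She should confirm apparent loss with an independent label, such as a LexA-driven reporter, because cells the driver has yet to reach are invisible in her GFP channel. The fraction describes remaining signal. It is not a count of living neighbours, since debris can fluoresce too.

**Question 3. Which line should supply the data, and what can the model claim?**

She should choose whichever leaves the least during growth while preserving neuropil layers, input targeting and enough isolated survivors. Expect B to remove far more but yield fewer survivors. Its heat shock belongs after the cells begin emerging and before the driver starts.

A feature that stays unchanged can be modelled as independent of neighbours only for the period when they were largely gone. If much persists throughout, it tells her nothing. Provided B passes the checks, she should use it and report the size effect alongside the measured fraction remaining.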